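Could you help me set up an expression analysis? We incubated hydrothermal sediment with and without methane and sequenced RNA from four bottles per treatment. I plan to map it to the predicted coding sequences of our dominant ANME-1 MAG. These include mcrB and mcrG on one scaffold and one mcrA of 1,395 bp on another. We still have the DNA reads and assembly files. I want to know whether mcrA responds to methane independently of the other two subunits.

Your reference needs checking before you map anything. Full-length mcrA is about 1.7 kb, and some ANME-1 keep a very similar, shorter duplicate away from the operon. If assembly stops within the operon copy, its remnant may go unannotated. Operon transcripts would then map to the duplicate, and you would assign their regulation to the wrong locus.

1. Locate all three genes relative to the scaffold ends. Sequence on both sides of your mcrA means that a scaffold end did not cut it.
2. See whether XerC/XerD-type integrases flank it, possibly alongside COG4090 genes. This is the duplicate's recurring context.
3. Most importantly, take every base from mcrG to the scaffold end and run a six-frame search against complete ANME-1 McrA. Align tiny remnants as nucleotides. Your coding sequence file cannot reveal an uncalled fragment.
4. Place any hit and the annotated gene on a full-length reference. Overlap beyond what the assembler leaves, with different neighbors, points to two loci. Complementary pieces that both run off their ends could be one gene.
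5. Verify the junctions with your DNA reads and assembly graph, and check that both scaffolds have similar depth and ANME-1 affiliation. The pattern rests on a handful of MAGs, so confirmation by long reads or PCR is worthwhile.
6. If you find a fragment and an integrase-flanked copy, treat them as a probable interrupted mcrBGA operon and a separate truncated gene. Recover the full operon sequence and include both loci in the reference. If there is too little sequence to search, copy number stays unresolved.
7. Map the RNA and compare treatments using reads that distinguish the copies. Where they cannot be distinguished, report combined mcrA expression and make no claim about independent regulation.

Even if the short copy is transcribed, its function remains unknown.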